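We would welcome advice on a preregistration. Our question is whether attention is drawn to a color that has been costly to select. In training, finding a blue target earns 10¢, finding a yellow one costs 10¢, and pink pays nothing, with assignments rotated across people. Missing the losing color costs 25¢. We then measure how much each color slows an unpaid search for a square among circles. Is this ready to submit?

Remove the 25¢ penalty first. What a color reinforces depends on the expected payoff for a hit minus that for a miss. Yours gives −10 − (−25) = +15¢, so finding yellow is worth more than finding blue. Capture could simply reflect reward.

Register these steps instead.

1. Pay zero for all errors and timeouts. Gain hits yield +10¢ with probability 0.8 and −10¢ otherwise, loss hits yield the reverse, and neutral hits yield nothing.
2. Announce only that winning and losing are possible. Although ignoring the loss color would pay best, expect its accuracy to fall only modestly.
3. Remove the resulting practice gap by presenting whichever color has the fewest hits, with random tie breaks.
4. Test gain, loss, neutral and no-trained-color displays. Verify gain capture relative to neutral, contrast gain with loss, and report a Bayes factor for loss against neutral. A null cannot settle whether the color is suppressed.
5. Ask why earnings changed, code any color mention as awareness, and test awareness by distractor condition. Intentional skipping predicts loss capture, particularly in aware people.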